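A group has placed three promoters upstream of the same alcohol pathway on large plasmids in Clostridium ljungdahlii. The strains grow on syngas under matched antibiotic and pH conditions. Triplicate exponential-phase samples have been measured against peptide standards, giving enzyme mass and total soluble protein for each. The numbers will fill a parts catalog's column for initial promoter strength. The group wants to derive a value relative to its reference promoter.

The requested quantity is initial strength, so the exponential samples are appropriate. Stationary sampling matters when choosing producers, whose expression can diverge later, but later fading cannot alter an initial value.

During balanced growth, a stable enzyme accumulates through synthesis and is diluted by growth. Its abundance, A = enzyme mass / soluble protein mass, therefore settles at synthesis rate divided by growth rate. With comparable growth rates, copy numbers and translation, those factors cancel, leaving relative strength = mean A(test) / mean A(reference). Calculate this from the existing triplicates and report its uncertainty.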